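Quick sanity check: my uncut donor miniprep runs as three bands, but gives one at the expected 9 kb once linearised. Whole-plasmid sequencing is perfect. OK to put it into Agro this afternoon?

Yes, go ahead. Three bands are normal for an uncut miniprep: usually supercoiled plasmid, nicked circles, and either a dimer or a little linear DNA. They collapse to one 9 kb band on cutting and the sequence is right, so there is nothing more to check.

For electroporation, add about 1 µl (10 to 50 ng) of uncut plasmid to 40 to 50 µl of cells and pulse at about 1.8 kV in a chilled 1 mm cuvette. Add 1 ml of LB or SOC immediately and recover for 2 to 3 hours at 28 °C. Plate 10 µl and 100 µl, since it is easy to get a lawn. If it arcs, dilute the DNA in water and use fresh cells.

If your cells are chemically competent, use 0.5 to 1 µg, freeze in liquid nitrogen for 5 minutes, thaw at 37 °C for 5 minutes, recover the same way and plate everything.

Select for both the binary vector and the strain, for example with rifampicin and gentamicin for GV3101 pMP90. If the backbone is pGreen, the strain also needs pSoup. Expect colonies in two to three days at 28 °C, then restreak two or three before colony PCR, because leftover DNA on the original plate can give false positives. Make a glycerol stock from the first confirmed culture.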